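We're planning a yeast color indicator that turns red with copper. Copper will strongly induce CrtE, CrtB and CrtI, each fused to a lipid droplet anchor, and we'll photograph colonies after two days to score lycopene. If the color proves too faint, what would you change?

Induction sends three proteins onto a surface without enlarging it, and contenders for limited sites weaken each other's effects. That is why adding quinone to an enzyme assay makes a fungicide that binds at the quinone site look less potent.

Your first two enzymes may be keeping CrtI off the droplets that collect its oily substrate. You could mistake the pale colonies for poor copper sensing.

Multiple anchors can give considerably less pigment than one well-chosen anchor, seemingly through competition. Keep all three enzymes, but anchor only CrtI, building both inward- and cytosol-facing versions. Try cytosol-facing CrtE separately. Measure extracted lycopene at one copper dose, including an unanchored control. Experience differs among labs, so check any combination of helpful fusions directly against your reddest single-anchor strain.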